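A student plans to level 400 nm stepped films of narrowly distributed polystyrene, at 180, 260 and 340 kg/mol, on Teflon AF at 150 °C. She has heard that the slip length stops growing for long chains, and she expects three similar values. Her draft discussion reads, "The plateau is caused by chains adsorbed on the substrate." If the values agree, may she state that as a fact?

She may state the plateau as a fact, but adsorption only as its likely explanation. Polystyrene slips on this coating during slow levelling, and the slip length b settles near 350 nm above about 100 kg/mol. Gentle flow probably lets a few chains remain attached, limiting the sliding. A height profile, however, measures flow and does not reveal attached chains.

The same care applies to the working estimate

1/b = 1/b_ideal + 1/b*,

where b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n. Here N is molecular weight divided by 104 g/mol, a = 0.3 nm, Ne = 517 and n = 0.45. Since n is fitted for this Ne, the constants belong together, and matching the plateau does not prove its cause.

Dewetting gives slip lengths about a hundred times larger for the longest chains. This is compatible with faster flow removing adsorbed chains, but dewetting also differs in geometry, analysis and its moving contact line. It neither settles the mechanism nor supplies values for planning.

To establish her own plateau, she should first try the no-slip annealing time divided by 1 + 3b/h₀, using the estimated b and taking h₀ as the base thickness plus half the step. Each sample needs an identical film on uncoated silicon annealed beside it, because one profile cannot reliably separate slip from viscosity. Theory predicts that ignoring slip would understate her viscosities severalfold.

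Fitting silicon with b = 0 gives v, the surface tension divided by viscosity. She then fixes v and the measured thicknesses and fits only b using

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

Although this assumes b is much smaller than h, an intermediate-slip model raises b by only about 30% at worst. Late profiles should collapse against x/t^(1/4).

If her values agree, she should write, "The slip length reaches a plateau, probably because a few chains remain adsorbed under gentle flow."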